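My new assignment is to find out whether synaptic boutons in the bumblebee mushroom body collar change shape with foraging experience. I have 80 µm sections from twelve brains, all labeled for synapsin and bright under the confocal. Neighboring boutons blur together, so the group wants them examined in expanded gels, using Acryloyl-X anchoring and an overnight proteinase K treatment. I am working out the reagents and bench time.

Tissue digested overnight can still bind antibodies. Whether that reflects newly exposed epitopes or leftover pieces of primary is unsettled, but it gives me a way to recover signal. I will probably need one, because today's brightness is misleading. Some dye will be lost in processing, and the rest will occupy over thirty times the volume.

So I'm ordering enough antibody for two rounds and adding at least four days. When digestion ends, I'll clear the enzyme with PBS. Anti-synapsin goes back on at 1:50 in PBS, 0.2% Triton X-100 and 2% goat serum for two days at 4 °C. After washing comes secondary at 1:250 in PBS and 1% goat serum, for another two cold days. Then I'll wash and do six water changes of 15 minutes each.

The improvement is only described qualitatively, so one brain will supply four pilot gels: stained once, fully restained, restained with secondary alone, and never given primary. At identical settings and depths, I'll compare background-subtracted intensity multiplied by each gel's expansion factor cubed.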